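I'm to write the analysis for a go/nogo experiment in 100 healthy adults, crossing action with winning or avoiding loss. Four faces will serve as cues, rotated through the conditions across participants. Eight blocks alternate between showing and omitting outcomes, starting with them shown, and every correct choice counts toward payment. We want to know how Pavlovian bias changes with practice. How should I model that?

The obvious worry is that some faces invite approach, but rotating them through the conditions takes care of that.

What bothers me more is that the information available changes along the same axis as practice. When people lose sight of their results they may adopt another way of responding, and a trend drawn through both situations confuses that switch with the passage of time.

My silent blocks come later on average, and the session ends on one. A first-versus-last comparison would therefore credit practice with whatever silence does. The evidence is thin, but silence seems to cut pressing mostly for loss cues, so the trend would err upward.

I'll predict more bias without feedback, perhaps 40% more, even alongside better overall accuracy. The mixed model will be accuracy ~ action × valence × block type × centered block number, with nogo, avoid and no-feedback coded +0.5 and their counterparts −0.5. A positive action × valence × block type term then means extra bias without feedback, and I'll keep its participant slope if estimable. I'll plot all four conditions before interpreting it, since reduced perceived control and greater caution could each produce it.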